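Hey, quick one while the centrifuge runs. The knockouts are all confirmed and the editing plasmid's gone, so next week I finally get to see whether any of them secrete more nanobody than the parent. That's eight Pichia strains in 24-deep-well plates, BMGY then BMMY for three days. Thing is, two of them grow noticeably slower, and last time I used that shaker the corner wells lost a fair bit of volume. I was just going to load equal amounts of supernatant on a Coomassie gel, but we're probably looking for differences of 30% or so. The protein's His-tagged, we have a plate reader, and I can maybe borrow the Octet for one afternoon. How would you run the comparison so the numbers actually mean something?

I'd use the Octet for titres and keep Coomassie for checking band size and clipping, since 30% is hard to call on a gel.

Grow four separate colonies per strain across two plates, two on each, with the parent in quadruplicate on both and a nonproducing strain if you have one. Randomise positions, fill the corners with medium, use breathable seals and humidify if possible. With about 2 mL per well, give the BMGY cultures long enough for the slow pair to catch up, then start everything in BMMY at the same OD600, around 1. Feed 0.5 to 1% methanol daily. Take a small sample at 48 h, record OD and remaining volume at 72 h, and freeze the cleared supernatants so everything fits into one Octet afternoon.

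Use anti-His sensors, or Protein A if your nanobody binds it, as Ni-NTA is more sensitive to the medium. Dilute samples about 1:5 to 1:10 in PBS with 0.1% BSA and 0.02% Tween 20, and make a twofold standard series of purified nanobody in equally diluted nonproducer supernatant. Run the parent at two dilutions first to check that they agree. Without purified protein, a dilution series of parent supernatant gives relative titres. If the Octet falls through, a competitive His-tag ELISA works on your plate reader.

Correct for evaporation, then report both titre and titre per OD relative to the parent on the same plate, because a slow grower can look better per cell while making less overall. Treat colonies as your replicates and compare with the parent using Dunnett's test. With 10% scatter you have a good chance of seeing a 30% gain, but repeat the best two or three in shake flasks before believing it, and check that the winners still have the parent's nanobody copy number.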